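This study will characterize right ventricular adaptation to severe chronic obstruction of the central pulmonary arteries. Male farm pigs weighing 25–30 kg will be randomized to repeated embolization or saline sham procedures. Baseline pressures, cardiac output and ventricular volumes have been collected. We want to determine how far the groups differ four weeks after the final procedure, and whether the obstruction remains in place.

**Exposure.** Embolization will use only 15 cm strands of sterile size 0 silk, since clot lyses and peripherally lodging beads usually leave pressure below 40 mmHg. Each session will deliver about 15–30 strands, flushed individually with saline through a long 6 Fr sheath. Weekly sessions will target the left artery, the right beyond its cranial branch, and the left again.

**Dose limits.** Delivery will cease once mean pulmonary pressure (mPAP) passes 40, 45 and 50 mmHg in successive sessions. Reduced output, total occlusion or mean systemic pressure below 60 mmHg will end it earlier.

**Outcomes.** We will report group differences with confidence intervals, measuring on room air at normocapnia. The primary outcome is mPAP, anticipated to approach 50 mmHg after embolization. Because wedge readings may mislead, resistance will be (mPAP − left ventricular end-diastolic pressure) / cardiac output. Ejection fraction and all deaths will also be reported.

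**Verification.** Support for this model is narrow, so angiography and necropsy will verify plug position, especially where pressure is low. Inflammation will be interpreted cautiously because silk provokes a foreign-body response.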